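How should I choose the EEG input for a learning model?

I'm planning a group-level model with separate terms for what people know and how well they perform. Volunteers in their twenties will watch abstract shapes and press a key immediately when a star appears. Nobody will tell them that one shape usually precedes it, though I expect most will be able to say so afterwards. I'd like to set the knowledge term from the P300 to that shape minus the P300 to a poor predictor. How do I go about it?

First establish which term that difference belongs with. Among young adults who can state such a rule, the enhancement can go undetected by a strict whole-scalp test once trials are matched for response time (RT). A similar enhancement appears between fast and slow trials sharing the good predictor. This probably reflects using the cue to prepare, though noticing an important cue would also fit. Your knowledge term could therefore absorb performance and understate what people know. Findings vary across laboratories, so test this before fitting anything.

1. Ask volunteers to describe the relation, and keep late trials from those who can. A correct forced-choice guess doesn't qualify.

2. Extract parieto-occipital amplitude 300–600 ms after each cue. Choose one test for every comparison, since moving from selected electrodes to a strict whole-scalp test can hide a remaining effect.

3. Within each person, pair good- and poor-predictor trials whose RTs differ by under 5 ms, and compare amplitudes. Repeat with 10 and 15 ms limits. Pairing across people can change who contributes.

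4. Again within each person, compare the fastest third of good-predictor trials with the slowest third.

5. From the same people, draw subsets of both trial types without regard to RT, exactly as small as the matched sets. Compare matched and unmatched effects using confidence intervals. Your interpretation depends most on this step: if these subsets also lose the effect, its disappearance after matching tells you nothing.

If the difference survives matching, you can model it as carrying cue information beyond response speed. If the unmatched subsets retain it, matching clearly reduces it, and fast trials have the larger P300, put it on the performance side. In that case, or if the check is uninformative, set the knowledge term from the volunteers' reports.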